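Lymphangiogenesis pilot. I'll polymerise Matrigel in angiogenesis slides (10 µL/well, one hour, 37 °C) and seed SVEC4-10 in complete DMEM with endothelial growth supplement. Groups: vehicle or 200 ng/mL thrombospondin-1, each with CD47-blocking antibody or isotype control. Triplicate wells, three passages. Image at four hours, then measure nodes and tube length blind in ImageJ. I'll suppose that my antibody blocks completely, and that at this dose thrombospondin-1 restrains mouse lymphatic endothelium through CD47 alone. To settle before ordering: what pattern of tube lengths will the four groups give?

My assumption concerns lymphatic endothelium, but SVEC4-10 is an SV40-transformed line from lymph node vessels and may behave more like blood endothelium. To change the pattern, that would have to make the cells unresponsive to thrombospondin-1, or responsive independently of CD47. My dose is roughly 0.4 nM of trimer, a range in which blood endothelium is also restrained through CD47, while inhibition through CD36 generally needs more. Either identity therefore predicts the same ranking. For the same reason, the tubes cannot establish lymphatic identity, so that label would rest on PROX1 and VEGFR-3 expression.

With complete blockade, the added protein loses its route of action. The antibody alone should do little, provided thrombospondin-1 from the serum and cells contributes little restraint over four hours.

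I expect thrombospondin-1 plus isotype to give the shortest total tube length and fewest nodes. Vehicle plus isotype, vehicle plus anti-CD47, and thrombospondin-1 plus anti-CD47 should all give longer networks of about equal length.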